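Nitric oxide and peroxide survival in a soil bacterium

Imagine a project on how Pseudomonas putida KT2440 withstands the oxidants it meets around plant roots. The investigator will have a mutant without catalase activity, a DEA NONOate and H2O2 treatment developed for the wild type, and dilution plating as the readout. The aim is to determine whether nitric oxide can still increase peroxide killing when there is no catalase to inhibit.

When adapting the treatment, reduce the donor as well as the peroxide, and compare donor doses directly. Reducing peroxide alone can conceal a pathway. In buffered LB with 0.5 mM H2O2, catalase-deficient E. coli suffers extra killing with 0.06 mM DEA NONOate and none with 0.6 mM, although wild type is sensitized more by the latter. This is established for E. coli, so P. putida needs its own test.

Begin by finding a peroxide concentration at which the mutant neither grows nor dies. Prepare replicate cultures with and without it, and give each set no donor, the wild-type dose or a tenth of that dose.

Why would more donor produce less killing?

The cause is not settled. Sensitization may level off while surplus NO protects the cells, perhaps by binding iron. Alternatively, the donor's vehicle or breakdown products may suppress killing. What is known is that the low-dose effect in E. coli operates through blocked respiration and the flavin reductase Fre.

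Next, refine the doses by measuring survival, because NO exposure varies with pH and gas loss. A reference treatment is one addition of 0.06–0.15 mM donor with 0.5 mM H2O2 for 45 minutes. It applies to aerated, exponentially growing K-12 katEG at 37 °C in LB buffered to pH 8.

Convert the counts to surviving fractions. A pair sensitizes when its fraction lies below the product of the two single-agent fractions by more than replicate scatter. To examine the route, the E. coli check is to delete fre from the catalase mutant, which removes nearly all low-dose sensitization. Another species needs its own genetic evidence.

Where neither dose sensitizes, extend the doses of both agents and the sampling times before reporting no detectable effect, and do not claim that no target remains. Where the wild-type dose sensitizes, retain it. Where only the reduced dose does, continue with the reduced dose.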